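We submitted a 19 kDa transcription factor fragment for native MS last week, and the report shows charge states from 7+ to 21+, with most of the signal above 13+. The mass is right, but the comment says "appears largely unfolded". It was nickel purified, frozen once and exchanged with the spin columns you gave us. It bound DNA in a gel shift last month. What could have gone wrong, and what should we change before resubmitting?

Possibly nothing went wrong. Many transcription factor fragments are partly disordered until they bind DNA, so this envelope is compatible with a positive gel shift. A fully folded 19 kDa protein would sit at about 7+ to 9+.

If yours should be folded on its own, consider these causes:

- It may have lost a metal. If it is a zinc-binding protein, a mass matching the bare sequence means the zinc is missing. Avoid EDTA and add about one equivalent of zinc acetate per site, with a little reducing agent, before exchange.
- The exchange solution may have been too dilute or acidic. Equilibrate the columns with three or four washes of 200 mM ammonium acetate near pH 7, and exchange on the day.
- Freezing or storage may have damaged it. Use fresh protein if possible, ideally after gel filtration.

The quickest check is to repeat the gel shift on the same aliquot before and after exchange. Failure in both suggests storage damage, while failure only afterwards implicates the exchange.

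If it still binds, resubmit about 30 µL at 10 to 20 µM, both alone and with a slight excess of a short duplex containing its site, also in ammonium acetate. Send the sequence and ask for gentle source settings. A complex with a narrow, lower-charge envelope would show that the protein is functional.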